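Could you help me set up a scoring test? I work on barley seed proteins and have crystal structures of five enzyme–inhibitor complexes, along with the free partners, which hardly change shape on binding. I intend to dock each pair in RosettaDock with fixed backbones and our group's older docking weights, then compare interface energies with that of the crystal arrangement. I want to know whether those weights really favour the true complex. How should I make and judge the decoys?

Generate your competitors with the complete ReplicaDock replica-exchange protocol, and refine them exactly as you refine the native. The native is handed its funnel, whereas every rival has to be discovered. For rigid partners like yours, ordinary random starts can leave deeper wrong funnels almost unsampled, even with over 100,000 decoys, so bad weights can pass. ReplicaDock often exposes those funnels at similar cost. It differs in several ways at once, so copy all of it before changing anything.

For each pair, run four low-resolution trajectories of five million unbiased Monte Carlo steps. Choose three temperatures that span bound to unbound states and give about 25% exchange. Every 1,000 steps, attempt swaps and save poses. Hold the partners near each other with an encounter constraint with an 8 Å gap, and in two trajectories cap the contact reward at −10 Rosetta units.

Drop only the hottest level and poses with interchain_cen above 10, then refine the roughly 36,000 left. For the reference, superimpose the free monomers on the crystal complex and refine that 1,000 times with the same settings. Plot interface energy against interface RMSD for both sets together.

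If a populated wrong funnel lies below the native, check that it persists with bound backbones and equal refinement effort, since free backbones or fewer refinements could handicap the native.

If computing time is short, make 54,000 ZDOCK poses and refine the top 36,000 identically. That search costs about 1% as much before refinement, but generally gives higher energies and slightly fewer distinct funnels. Either search can miss basins.

Fail any target where a clearly deeper wrong funnel survives the checks. Give a provisional pass where the native stays lowest with unbound backbones and independent trajectories with the same cap setting populate the same regions. Report everything else as inconclusive.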